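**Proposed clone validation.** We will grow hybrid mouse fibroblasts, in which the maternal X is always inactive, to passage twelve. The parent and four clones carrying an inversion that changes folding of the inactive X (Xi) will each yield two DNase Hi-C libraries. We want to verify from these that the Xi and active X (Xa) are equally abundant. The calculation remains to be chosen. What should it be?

**Reviewer's comments.** Your samples differ in a physical trait that could feed into the measurement. When that happens, samples with more of the trait seem to have more of whatever is being claimed. In brain imaging, enlarged fluid cavities possibly both dilute spinal proteins and distort tissue scans, suggesting a disease link between them.

Here the trait is probably folding, and a count of all read ends could make a balanced clone appear to carry an extra Xi in some cells. The excess lies in cis pairs, within the chromosome. It can be larger in edited clones, so the parent is no dependable correction.

1. Deduplicate, and require mapping quality of at least 30 at both ends.
2. Keep only trans pairs, joining different chromosomes, and remove Xi–Xa pairs.
3. Call each end's allele from its own variants.
4. Divide maternal/paternal counts on X by the pooled autosomal ratio, leaving out aneuploid autosomes.
5. Judge departures from 1 against the spread of equally normalized autosomes.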